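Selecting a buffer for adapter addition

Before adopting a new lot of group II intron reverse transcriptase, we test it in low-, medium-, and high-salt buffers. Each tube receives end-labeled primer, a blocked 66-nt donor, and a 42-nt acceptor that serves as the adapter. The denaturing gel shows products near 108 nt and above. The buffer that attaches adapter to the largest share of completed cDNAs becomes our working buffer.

1. Sequence each buffer's longer bands using acceptor-independent amplification. Even correctly sized products may lack adapter, because the enzyme can enter blocked donors terminally or internally, and free primer may start at template ends.
2. Multiply each band's intensity by its fraction of reads joining a properly primed, complete donor copy to acceptor. Only these represent successful switches.
3. Rank buffers by that summed signal divided by all properly primed, donor-completing signal, since the brightest band could reflect side reactions.
4. Cross-check against no-acceptor lanes, because this weighting remains unvalidated.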